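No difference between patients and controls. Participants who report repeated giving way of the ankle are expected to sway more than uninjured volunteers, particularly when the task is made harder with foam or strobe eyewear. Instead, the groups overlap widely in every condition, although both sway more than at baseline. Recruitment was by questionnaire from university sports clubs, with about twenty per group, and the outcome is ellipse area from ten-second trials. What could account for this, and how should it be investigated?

Most likely, a modest true difference is being lost in a noisy measure and a small sample. Both groups respond to the harder conditions, so the manipulations work, and wide overlap is normal in ankle instability.

1. The outcome is unreliable. Ten-second ellipse area is dominated by slow drift or a single lurch. Reanalyze using mean velocity, mediolateral velocity and, for single-leg stance, time to boundary. Next time, average three to five trials of 20 to 30 seconds.
2. The study is underpowered. Twenty per group gives 80% power only for a difference of about 0.9 standard deviations, while detecting 0.5 takes about 64 per group.
3. The groups may be too similar. Club athletes often compensate well, and controls forget old sprains. Confirm by interview a significant sprain at least a year earlier, at least two episodes of giving way in six months, and a Cumberland Ankle Instability Tool score below 24. Controls should have no sprain history and score at least 28. Record rehabilitation, and test without tape or braces.
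4. The worst trials may have been discarded. Repeating attempts after touchdowns selects the patients' best performances, so compare failure counts too.
5. The task may miss the deficit. Two-legged stance lets the good ankle compensate, and giving way happens during movement. Test the affected leg alone, barefoot, with hands on hips. If you used only a high strobe level, pilot a faster one too, in counterbalanced order. Higher levels block more vision but flicker more slowly, so they aren't necessarily harder and may possibly separate the groups less well on a firm surface.

Start with the existing data. Check agreement between repeated trials, tabulate failures and plot sway against symptom score. Poor repeatability points to measurement, extra patient failures to selective exclusion, and differences confined to the worst ankles to recruitment. Then fit a mixed model to log velocity with a group by condition interaction, labeling the reanalysis exploratory.

If reliable measures in well-defined groups still overlap, report the difference with its confidence interval, since these athletes may have little static deficit. For the next study, add the Y Balance Test or time to stabilization after a hop.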